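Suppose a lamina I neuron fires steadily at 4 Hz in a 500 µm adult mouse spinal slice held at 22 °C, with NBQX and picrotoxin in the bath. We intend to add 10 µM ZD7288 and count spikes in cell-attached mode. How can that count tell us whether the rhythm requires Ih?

Let g be the cell's original Ih conductance and b(t) the fraction blocked at time t. The spikes we count come from a cell whose remaining conductance is g × [1 − b(t)].

Continued firing therefore has two explanations: the cell does not need Ih, or the remainder is enough. Only when b(t) approaches 1 can we reasonably discard the second. A customary 10–20 minute application assumes that this happens quickly, yet in this preparation it can take well over an hour.

The measurement must therefore come late. Define the control rate over minutes 25–30 in the synaptic blockers, maintain them through 90 minutes of ZD7288, and calculate:

R = (rate over minutes 85–90 of ZD7288) / (control rate).

The neuron is inhibited if R ≤ 0.2, which here means 0.8 Hz or less, or at most 240 spikes in five minutes.

Rundown and off-target action could also lower R, so a small value favors dependence without settling it. We therefore run matching vehicle recordings and classify the neuron at 90 minutes.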